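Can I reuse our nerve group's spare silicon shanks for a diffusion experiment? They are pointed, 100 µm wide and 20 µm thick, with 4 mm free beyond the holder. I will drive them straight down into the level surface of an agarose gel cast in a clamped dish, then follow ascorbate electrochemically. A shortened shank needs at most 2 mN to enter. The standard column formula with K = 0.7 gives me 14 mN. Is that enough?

Yes, your calculation suits this setup. Choosing K = 0.7 means that the holder fixes the base and the sample stops the tip from moving sideways.

That assumption becomes unsafe on ganglia and similar targets, where a tough, rounded sheath lets the point skate and the whole structure can shift. For those, you would start from a free tip, K = 2, and get about an eighth of the buckling load. Your gel is level, secured in its dish and approached at a right angle. The point can seat itself, with no slope to slide down and nothing to roll away.

Keep P = π²EI/(0.7L)². Your section has I = wt³/12 = 6.7 × 10⁻²⁰ m⁴, and with E = 169 GPa and L = 4 mm, I also get 14 mN. That is seven times your highest entry force, which leaves comfortable room for variation among gels and shanks.

Use the spares at their present length. Check that the holder is tight, watch the first one go in, and carry on with your diffusion measurements.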